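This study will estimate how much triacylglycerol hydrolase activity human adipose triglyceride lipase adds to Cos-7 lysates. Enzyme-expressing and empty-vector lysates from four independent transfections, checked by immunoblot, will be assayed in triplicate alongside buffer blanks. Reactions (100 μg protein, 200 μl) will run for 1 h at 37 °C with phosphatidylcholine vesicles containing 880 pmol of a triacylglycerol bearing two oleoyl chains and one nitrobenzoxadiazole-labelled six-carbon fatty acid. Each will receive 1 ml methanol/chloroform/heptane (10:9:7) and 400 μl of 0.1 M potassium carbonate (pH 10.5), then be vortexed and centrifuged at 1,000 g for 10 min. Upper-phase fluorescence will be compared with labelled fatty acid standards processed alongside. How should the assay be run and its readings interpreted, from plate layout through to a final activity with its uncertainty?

At pH 10.5, the released labelled fatty acid is ionised and enters the upper aqueous methanol phase. Intact substrate is uncharged and carries two oleoyl chains, so it stays overwhelmingly in the chloroform/heptane. Any trace carryover also appears in the blanks and vector samples and subtracts out, so upper-phase fluorescence is a sound measure of release.

Transfer equal volumes, avoiding the interface, to a black solvent-compatible plate. Intersperse each transfection's paired triplicates with blanks and extracted standards spanning 0–880 pmol, and read promptly at about 460/530 nm. Confirm that release is linear with time and protein, ideally consuming under roughly 10–20% of substrate.

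Subtract blanks, convert to pmol, average the triplicates, and subtract each vector value from its paired enzyme value. Divide by 0.1 mg and 1 h, so that 50 pmol extra becomes 500 pmol/h/mg. Report the mean of the four differences with a 95% confidence interval of ±3.18 standard errors. This is the added activity, expressed as labelled fatty acid released per hour per milligram of lysate protein.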